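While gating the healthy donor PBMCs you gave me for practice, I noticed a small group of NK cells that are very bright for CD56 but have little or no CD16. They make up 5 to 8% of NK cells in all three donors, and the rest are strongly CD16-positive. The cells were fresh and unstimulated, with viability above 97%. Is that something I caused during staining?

No, those are normal CD56-bright NK cells. They usually make up about 5 to 10% of blood NK cells and naturally carry little or no CD16, so your three donors look just as they should. They are strong cytokine producers, while the CD56-dim, CD16-positive majority does most of the immediate killing.

Handling can cause CD16 shedding, but that shows up as CD56-dim cells losing CD16, typically after stimulation or thawing. Your dim cells are strongly positive, which suggests the preparation and staining went well.

Keep gating on live, single, CD3-negative lymphocytes, then plot CD56 against CD16 and report the two subsets separately. Just avoid requiring CD16 positivity in your overall NK gate, or you'll lose most of the bright cells.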